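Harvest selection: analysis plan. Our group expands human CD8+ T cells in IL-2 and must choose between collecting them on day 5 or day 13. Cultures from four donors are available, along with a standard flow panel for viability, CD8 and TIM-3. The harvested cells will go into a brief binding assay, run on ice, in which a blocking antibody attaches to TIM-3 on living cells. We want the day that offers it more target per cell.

Ordinary surface staining will decide the harvest day. That readout can mislead when the question is how much TIM-3 a cell contains, because late effectors may retain so much inside that the total climbs while the surface level drops. Here, however, the antibody will meet living cells on ice, where it cannot enter and membrane traffic is largely halted. Only exposed TIM-3 counts, and that is what the standard panel measures.

1. Collect equal numbers of viable cells from each donor on both days. Keep them cold, as they will be in the binding assay.
2. Stain for viability and CD8, and incubate with a saturating amount of anti-TIM-3 for 30 minutes on ice. Use the same conjugate and lot throughout. Stain cells that have not met the blocking antibody, which could compete for the epitope.
3. Prepare a fluorescence-minus-one control for every donor and day, since background can change as cultures age.
4. Wash twice and acquire with the same instrument settings, using calibration beads to check for drift between sessions.
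5. Gate on live, single CD8+ cells. Excluding dead cells matters because they admit antibody and bind it nonspecifically.
6. Subtract the matched control's median intensity from the stained median to obtain the surface signal, S. Calculate S(day 13)/S(day 5) for each donor, and record the percentage of positive cells as well.
7. Choose day 5 if the ratios are consistently below one, and day 13 if they are consistently above one. If donors disagree, show the individual values and choose by donor.

The report will describe the outcome as antibody-accessible TIM-3. Permeabilized samples and immunoblots are unnecessary, because an internal pool of any size would leave this choice unchanged.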